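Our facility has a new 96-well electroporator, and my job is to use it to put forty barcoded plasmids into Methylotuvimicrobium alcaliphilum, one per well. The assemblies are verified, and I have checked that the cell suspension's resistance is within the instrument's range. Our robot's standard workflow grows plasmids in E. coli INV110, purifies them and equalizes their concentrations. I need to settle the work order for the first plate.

The line to change is the propagation host. INV110 makes DNA without Dam or Dcm methylation, which can abolish transformation of this species. Moving from cuvettes to wells changes neither the DNA nor the recipient, so I could get forty failures and blame the instrument. I will specify Dam⁺ Dcm⁺ DH10B for every plasmid and tune the pulse afterwards. BL21 is no substitute because it lacks Dcm. Since this rule rests on little evidence, spare wells will receive equal amounts of one plasmid made in DH10B and in INV110.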